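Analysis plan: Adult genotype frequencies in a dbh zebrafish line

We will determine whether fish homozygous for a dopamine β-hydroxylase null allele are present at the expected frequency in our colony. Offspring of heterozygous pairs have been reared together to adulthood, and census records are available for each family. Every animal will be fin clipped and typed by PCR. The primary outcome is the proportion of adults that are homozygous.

Sampling must not remove the class being counted. Adult homozygotes often die after the customary 0.16 mg/ml tricaine, so a tally of survivors could mimic developmental lethality. All fish, from the first onward, will therefore receive buffered tricaine at 0.08 mg/ml, which homozygotes survive. We will clip them individually once they are unbalanced and unresponsive to a gentle pinch but ventilating regularly, then recover them in fresh water. Slow induction will not prompt a stronger bath. Persistently responsive fish will recover unclipped, await veterinary advice and be reported as untyped.

The denominator N will comprise all genotyped adults, including any that die. We will compare the homozygote count H with expectation using z = (H − N/4)/√(3N/16), or an exact binomial test for small samples.

Because support for this dose is limited to one laboratory's routine work, we will tabulate recovery times and deaths through the next morning by genotype. Excess homozygote deaths will be flagged as probably procedural. Fish will not be paired before the census, since homozygotes sometimes die around spawning.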